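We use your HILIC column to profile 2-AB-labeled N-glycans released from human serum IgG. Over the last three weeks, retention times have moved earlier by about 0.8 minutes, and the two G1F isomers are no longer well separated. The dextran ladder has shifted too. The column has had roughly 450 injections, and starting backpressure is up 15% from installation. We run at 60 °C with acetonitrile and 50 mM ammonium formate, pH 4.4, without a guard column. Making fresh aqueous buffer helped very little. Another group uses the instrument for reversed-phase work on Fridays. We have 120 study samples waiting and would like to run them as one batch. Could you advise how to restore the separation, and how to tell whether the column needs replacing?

The likeliest cause is column fouling, possibly with stationary phase wear, given the higher pressure and 450 unguarded injections. The ladder shift points away from your samples, but glucose unit calibration won't recover the lost resolution.

First exclude carryover from Friday's work. Purge all lines with your solvents, including fresh acetonitrile, and check that the needle wash is acetonitrile-rich, since aqueous washes disrupt HILIC. Keep samples in 70 to 80% acetonitrile and injections small. Check pressure without the column to exclude a system blockage.

Next, within the care sheet's limits, wash at half flow with 20 column volumes each of 50% and then 5 to 10% acetonitrile in water. Re-equilibrate with 50 volumes of starting mobile phase and run two blank gradients.

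Then inject the ladder and five IgG replicates. Keep the column if G1F resolution returns to near its original value and retention holds within about 0.05 minutes. If resolution stays poor, especially on a second instrument, replace it.

With 120 samples waiting, I'd order a new column and guard now, and use them unless recovery is convincing. Condition with several IgG injections, randomize the samples, run a pooled control every 10 to 12 injections, and schedule the batch to avoid Friday.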